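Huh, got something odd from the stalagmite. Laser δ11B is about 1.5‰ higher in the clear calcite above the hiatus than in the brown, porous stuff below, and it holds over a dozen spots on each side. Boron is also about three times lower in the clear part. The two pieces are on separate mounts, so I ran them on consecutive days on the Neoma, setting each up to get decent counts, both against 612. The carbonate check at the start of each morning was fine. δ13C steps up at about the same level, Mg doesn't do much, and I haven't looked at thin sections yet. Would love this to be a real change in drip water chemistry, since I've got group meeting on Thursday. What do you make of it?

It could be real, but I'd first suspect the settings. Did you widen the spot for the clear calcite but not for 612? On a Neoma MS/MS with a nanosecond laser, that can raise carbonate δ11B, and the morning checks only cover their own settings. Before Thursday:

1. Alternate between both pieces in one session with identical settings, including 612 and the carbonate check. Choose the spot diameter for the clear calcite and keep it throughout, even if the porous part ablates faster. If the step vanishes, it was analytical.
2. Inspect the brown calcite and check Al and Th, since detritus, organics or resin could add light boron. Remeasure clean, dense patches.
3. Look at thin sections for recrystallisation, as fabric or growth rate could affect both boron and δ13C.

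If the step survives, confirm it by solution on cleaned powders. Until then, present it as provisional, with δ13C as encouraging support.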